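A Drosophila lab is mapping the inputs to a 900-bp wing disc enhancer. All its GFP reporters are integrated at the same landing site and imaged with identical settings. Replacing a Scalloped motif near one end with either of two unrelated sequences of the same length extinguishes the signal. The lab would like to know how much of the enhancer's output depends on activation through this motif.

Consider an illustrative model in which output is B × A × R. Here B is the remainder's activity, A is the site's fold activation, and R is the fraction left by any neighboring repressor.

A substitution removes A but may introduce a factor D, the fraction of activity surviving local disruption. Its output relative to wild type is D/A. Darkness could therefore mean large A or small D, and different substitutions may share a small D.

Deleting the neighborhood ideally leaves B, giving relative output 1/(A × R). Since D has vanished, make two nested truncations past the motif and image them beside wild type. Reduced signal supports activation, although other inputs may also be lost. Normal signal means either that A is near one or that activation and repression cancel.

To probe D, invert 50–80 bp with and without the substitution, varying the breakpoints. Rescue, with a working unmutated inversion, supports disruption. To probe R before dismissing activation, especially without rescue, mutate neighbors alone and with the substitution. Brighter or restored signal suggests repression.

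The disruption mechanism rests on little evidence, so these constructs must show whether it applies in flies.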